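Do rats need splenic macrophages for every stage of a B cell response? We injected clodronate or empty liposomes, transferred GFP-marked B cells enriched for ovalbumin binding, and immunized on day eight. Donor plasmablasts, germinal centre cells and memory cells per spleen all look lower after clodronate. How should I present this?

Express each donor subset as 100 × subset events ÷ all B cell events in that spleen, plasmablasts included, and show total B cell numbers separately. Clodronate can leave the entire pool depleted despite your wait. If it halves, unaffected subsets that track it will halve too, mimicking failed priming. Only a drop beyond the general loss suggests a specific requirement.

The evidence is limited, comes from mice and varies between labs, so check your rats' totals. Check unimmunized recipients too: if donor numbers hold steady while host B cells fall, keep the counts.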